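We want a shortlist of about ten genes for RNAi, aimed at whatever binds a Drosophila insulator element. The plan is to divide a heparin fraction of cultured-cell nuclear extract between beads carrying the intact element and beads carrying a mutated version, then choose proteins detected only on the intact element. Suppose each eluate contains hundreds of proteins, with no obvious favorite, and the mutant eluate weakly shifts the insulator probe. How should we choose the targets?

A shortlist drawn from that comparison could omit the real binder and fill ten RNAi slots with contaminants. The weak shift means some factor reaches the control, so deleting shared proteins may delete it.

To derive an alternative, give each half of the extract an amount F of factor. Let wild-type beads capture a large fraction w and mutant beads a small fraction m. The eluates contain wF and mF, and subtraction fails whenever mF is detected. The supernatants, however, contain (1 − w)F and (1 − m)F. Put each on fresh beads of the opposite type and, assuming unchanged capture fractions, the wild-type eluate contains w(1 − m)F, nearly as much as before, while the control contains only m(1 − w)F. If the first beads also remove sticky proteins, that would help shorten the lists.

This route can identify Elba from prefractionated embryo extract, but the algebra does not guarantee a better shortlist than one pass would give. Start small, with equal bead volumes in both rounds, and examine all four eluates by gel shift and silver stain. The full procedure is as follows.

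1. Adjust the fraction to 0.15 M KCl and 15 µg/mL poly(dI-dC), and halve it.
2. Give the experimental half mutant beads and the control half wild-type beads, about 60 µL per 6 mL, loading successive 1 mL portions for an hour each.
3. Transfer each supernatant to about 33 µL of fresh beads of the other type.
4. Wash with increasing salt, elute with 1 M KCl, and check that activity is largely confined to the wild-type eluate.
5. Identify the proteins, subtract the final control, and rank by spectral count.
6. Test the leaders for binding alone and combined, since several subunits may be required. Confirm by competition and native-complex supershift.

Draw the RNAi targets from a full crossed preparation if the pilot reduces background or control activity and preserves most wild-type activity. Otherwise, use one pass and keep shared proteins eligible.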